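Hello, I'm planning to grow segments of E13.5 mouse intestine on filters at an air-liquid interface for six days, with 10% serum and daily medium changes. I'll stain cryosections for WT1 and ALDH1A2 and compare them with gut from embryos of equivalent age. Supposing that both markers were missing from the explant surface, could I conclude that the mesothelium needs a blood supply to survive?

Thanks for writing. I'm afraid not, because your comparison asks a stain to mean the same thing inside and outside the embryo. Explanted tissue can keep a cell population yet lose its customary staining pattern. Disappearance of the signal then looks just like disappearance of the cells.

You could therefore report the death of a layer that is still there. Culture also changes much besides blood supply, so you couldn't single that out.

My grounds come from embryonic mouse lung. After roughly a week at an air-liquid interface, WT1 and ALDH1A2 are both unfaithful in ordinary controls, so their agreement proves little. The cause and the fate of the cells are unknown, and whether gut behaves similarly needs checking.

Fix explants on days zero, two, four and six, and stain them with uncultured gut in one run. That should show whether, and for how long, the outline holds. Where it doesn't, call the mesothelium not assessable. Before claiming that cells are lost, follow them with an independent lineage label that you have validated in these cultures.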